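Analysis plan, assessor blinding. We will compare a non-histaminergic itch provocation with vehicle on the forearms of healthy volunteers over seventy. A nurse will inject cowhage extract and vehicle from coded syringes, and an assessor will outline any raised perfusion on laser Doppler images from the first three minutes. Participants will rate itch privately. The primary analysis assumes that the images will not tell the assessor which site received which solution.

Cowhage extract will be replaced with BAM8-22 at 0.04 mg/mL. In healthy adult forearm skin, injected cowhage flares over about ten times the roughly 1 cm² that its spicules affect, which would reveal the allocation. Injected BAM8-22 usually itches without widespread flare, although it can leave a small red patch. Given our participants' age, we will first image a few volunteers. If responses stay local and the assessor cannot distinguish them from vehicle, we will proceed. If the sites are distinguishable, we will automate the outlining before enrolment.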